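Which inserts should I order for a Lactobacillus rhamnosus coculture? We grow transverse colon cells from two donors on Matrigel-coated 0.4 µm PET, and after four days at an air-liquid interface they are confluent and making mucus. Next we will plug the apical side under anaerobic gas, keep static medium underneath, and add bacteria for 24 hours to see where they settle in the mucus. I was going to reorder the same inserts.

Order 8 µm PET and put an anchored, dried collagen I film under your Matrigel. Your current inserts work in air, but an anaerobic interface produces damaged patches, and even probiotics can then cost you most of the sheet. Large pores alone prevent confluence, so the roughly 5 µm film is essential.

1. Plasma-treat the membrane (100,000 pores/cm²) for 5 minutes.
2. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
3. Make 1 mg/mL rat-tail collagen I in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH equivalent to the stock's acetic acid.
4. With the membrane on silicone, gel 200 µL in a 12 mm diameter mold for 30 minutes at 37 °C.
5. Unmold, dry at 40 °C for at least 5 hours, and rinse three times with water.
6. Mount on an oxygen-impermeable insert with medical double-sided tape. Disinfect with 70% ethanol, dry, and rinse with PBS.
7. Coat with 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
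8. Grow cells submerged for six days, then at an aerobic interface for four. From airlift onward, supply 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium titrated to 20 ng/mL Wnt-3a.
9. Plug the top inside an anaerobic chamber, return to a normal incubator, and confirm apical oxygen falls below 1% within about 18 hours.

The evidence is narrow, so pilot both donors through the bacterial exposure beside standard inserts. Image entire membranes, because dead-cell staining misses detached cells. Measure mucus with 1 µm beads at center and edge, expecting a partly penetrable layer of around 100 µm that is thinner centrally. Keep to 24 hours, as death rises on day two, and include matched bacteria-free controls, as this support raises baseline IL-8.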